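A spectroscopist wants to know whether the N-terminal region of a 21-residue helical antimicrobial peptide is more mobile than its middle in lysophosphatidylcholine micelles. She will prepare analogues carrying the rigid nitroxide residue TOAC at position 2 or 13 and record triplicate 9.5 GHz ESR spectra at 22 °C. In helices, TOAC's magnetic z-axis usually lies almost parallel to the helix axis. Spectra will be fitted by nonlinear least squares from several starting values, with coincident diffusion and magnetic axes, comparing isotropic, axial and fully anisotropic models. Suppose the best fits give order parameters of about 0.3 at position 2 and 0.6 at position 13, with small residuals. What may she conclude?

The order parameter describes how narrowly the nitroxide's orientation is confined. Because TOAC's ring is built into the backbone, it reports backbone motion with little contribution from a flexible linker.

The main concern is that fixing the magnetic and diffusion axes as coincident could force a real tilt into the fitted order. A tilt scales the apparent axial order roughly by (3cos²θ − 1)/2. Turning 0.6 into 0.3 would take about 35° at position 2 with none at position 13, whereas 10° to 20° would lower it by only about 5 to 18%. TOAC's z-axis lies close to the helix axis, and a tilt shared by both sites would largely preserve their ranking. A much larger tilt at position 2 would most plausibly reflect fraying, which itself fits a looser terminus. Small residuals do not prove the model unique, but they give no sign of a serious misfit.

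Unbound peptide could also make one analogue look more mobile. However, it would tumble much faster than the micelle and add conspicuous sharp lines, which a good single-component fit would not accommodate.

She may conclude that, in these micelles at 22 °C, the labelled backbone near the N-terminus is less ordered and moves through a wider angular range than the middle, consistent with a frayed end and a more constrained helical core. The exact values depend somewhat on the model, and any claim that the terminus also moves faster should rest on the fitted diffusion rates.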